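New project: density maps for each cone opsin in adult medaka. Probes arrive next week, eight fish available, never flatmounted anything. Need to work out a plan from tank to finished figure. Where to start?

Start by practising flatmounts this week, since dissection is the likeliest place to lose data. I'd use one fish for practice, two for a staining pilot and five for maps. Check your probe chemistry now: medaka have eight cone opsin genes, so five mapping fish call for multiplexing, and the nearly identical LWS pair is best treated as one target.

- Dark-adapt for one to two hours, euthanize under your approved protocol at a consistent time of day, and nick each eye dorsally.
- Remove the cornea, lens, sclera and pigment epithelium in cold PBS, preserving the nick. Make four radial cuts.
- Fix overnight in 4% paraformaldehyde at 4°C. Keep one retina per mapping fish unhybridized in cold PBS, since hybridization may strip off cones and distort maps. Dehydrate the rest into methanol and store at minus 20°C.
- Pilot every probe with a negative control, hybridizing at 37°C for HCR or around 65°C for riboprobes.
- Mount photoreceptors up in glycerol, with spacers under the coverslip.
- Take an overview, then 40x stacks, including brightfield, at 50 to 100 evenly spaced sites, and count in Fiji.
- Where an opsin labels every cone of a recognizable type, take its density from that type in the unhybridized retinas. Otherwise count labelled cells, check gaps in brightfield and treat densities as probable underestimates.
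- Plot cells per square millimetre in R, showing a representative map per opsin with orientation, scale bar and colour scale, alongside individual fish values.

Three targets per hybridized retina gives about two fish per target, so use good pilot retinas to help confirm patterns. If your probes allow only one colour, prioritize the four opsin classes. Stubborn pigment is better bleached with dilute peroxide after fixation, because scraping removes cones.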